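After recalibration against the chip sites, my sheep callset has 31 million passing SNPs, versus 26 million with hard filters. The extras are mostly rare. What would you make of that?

I'd suspect the extras are a mixture of real rare variants and errors let in by poorly called chip sites. A real chip SNP can still be mismapped or strand-biased in your reads. Unless you removed such sites, the model learns from them, and a high tranche lowers its cutoff to keep them. Still, either total is plausible for a diverse sheep panel, and rarity doesn't settle it, because most real variants and most sequencing errors are rare. Chip sites are mainly common SNPs, so training on them tends to penalise rare variants, which makes your gain worth checking.

Look first at the VQSLOD cutoff in the tranches file. If it plunges between 99.0 and your chosen level, a few poorly behaved chip sites are probably dragging it down. Then isolate the calls unique to each set, since five million is only the net difference, and tabulate which hard filter each extra failed. Narrow misses on one threshold suggest the hard filters were too harsh, while very low QD, poor MQ or several failures together suggest artefacts.

The quickest independent check is Ti/Tv, comparing extras with shared SNPs at the same allele count. Good sheep callsets usually sit around 2.3 to 2.6, and random errors approach 0.5, so a value like 1.6 means substantial contamination. Heterozygotes should also have allele balance near 0.5 and ordinary depth. Count extras per animal too. Concentration in a few suggests contamination or a library problem, unless those animals are from a divergent breed. If you have trios, about half of a parent's otherwise private alleles should reach its offspring.

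If the extras resemble the shared calls, keep them. Otherwise, drop chip sites with QD < 2, FS > 60, MQ < 40 or SOR > 3 in your own calls, recalibrate the raw callset with the survivors as both training and truth, and recheck. If noise remains, tighten to 99.0 or 99.5, falling back on SNPs that pass both methods. For GWAS or genomic prediction with a frequency cutoff, most will drop out anyway. For mutation load or rare candidates I'd use the stricter set, and for demographic inference I'd run both, since either filter can distort the frequency spectrum.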